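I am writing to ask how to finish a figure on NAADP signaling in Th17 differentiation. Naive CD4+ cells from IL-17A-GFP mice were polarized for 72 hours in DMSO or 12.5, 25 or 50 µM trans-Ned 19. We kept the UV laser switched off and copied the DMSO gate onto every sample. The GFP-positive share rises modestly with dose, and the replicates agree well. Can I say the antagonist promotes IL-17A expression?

That claim needs another run. Even with UV off, the antagonist's own fluorescence can carry negative cells across a DMSO gate. More drug carries more across, in every replicate, so consistency cannot rule this out.

Polarize wild-type cells alongside your reporters in DMSO and at 12.5, 25 and 50 µM, matching timing, washes and cytometer settings. Draw four gates, each leaving 0.5% of one wild-type sample above it. Read each reporter culture through the gate for its dose, and base the figure on whatever increase remains.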